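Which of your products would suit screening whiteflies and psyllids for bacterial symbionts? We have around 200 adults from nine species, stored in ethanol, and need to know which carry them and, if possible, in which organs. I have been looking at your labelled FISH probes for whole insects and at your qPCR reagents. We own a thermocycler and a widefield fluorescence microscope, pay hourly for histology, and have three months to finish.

The labelled FISH probes suit the organ question, but I'd screen by ordinary PCR first and use FISH on a few positive species. The qPCR reagents need a real-time instrument, so they are only worth buying if you can borrow one and want symbiont loads. For presence or absence, you need extraction reagents, primers and a hot-start master mix.

Before extracting, reserve about a third of each species intact for FISH. Extract the rest individually, leaving roughly 15 per species, enough to find common infections but not exclude rare ones. Check DNA quality using the primary symbionts, Portiera in whiteflies and Carsonella in psyllids, which essentially every insect should carry. Then use published primers for likely partners such as Wolbachia, Arsenophonus, Rickettsia, Hamiltonella and Cardinium. Include extraction blanks and sequence representative bands. For poorly studied species, outsourced 16S amplicon sequencing of pooled DNA will show what to target.

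For FISH, remove wings and legs, fix overnight in Carnoy's, and bleach in 6% hydrogen peroxide in ethanol to reduce autofluorescence. Allow a few hours for whiteflies and up to several days for dark psyllids. Hybridise overnight under each probe's published conditions, commonly 30% formamide at room temperature. Choose Cy3 and Cy5 labels if your filters and camera allow, because insect tissue glows strongly in green. Pair each target with the primary symbiont probe as a positive control, and include no-probe and nonsense-probe controls.

Widefield should show bacteriomes well, though smaller organs may blur in thicker psyllids. Try dissection or a confocal session for those, and pay for sections only where the location remains unclear.

Allow a month for screening, six weeks for FISH and the remainder for repeats. Order the two primary symbiont probes now and test a few insects, because stored specimens can give good PCR despite degraded rRNA. That leaves time to collect fresh ones straight into Carnoy's.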